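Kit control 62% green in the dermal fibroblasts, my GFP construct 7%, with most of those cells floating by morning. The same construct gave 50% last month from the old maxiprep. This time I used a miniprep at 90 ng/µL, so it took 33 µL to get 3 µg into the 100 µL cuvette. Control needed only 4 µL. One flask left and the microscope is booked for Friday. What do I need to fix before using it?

Fix the DNA prep. Adding 33 µL heavily dilutes the electroporation buffer, and miniprep endotoxin and salts probably added to the deaths.

- Use the old maxiprep if any remains. Otherwise, make an endotoxin-free midi or maxiprep at 1 µg/µL or more, keeping DNA under 10 µL per cuvette.
- If time is too short, remove endotoxin from pooled minipreps, ethanol precipitate, wash with 70% ethanol and redissolve in a few microliters. Precipitation alone won't remove endotoxin.
- Check on a gel that the plasmid is mostly supercoiled and digests correctly.

Keep the same program, since the control worked, and add warm medium promptly after pulsing. Transfect Wednesday or Thursday, with a kit control if cells allow, and reseed part of the flask as insurance.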